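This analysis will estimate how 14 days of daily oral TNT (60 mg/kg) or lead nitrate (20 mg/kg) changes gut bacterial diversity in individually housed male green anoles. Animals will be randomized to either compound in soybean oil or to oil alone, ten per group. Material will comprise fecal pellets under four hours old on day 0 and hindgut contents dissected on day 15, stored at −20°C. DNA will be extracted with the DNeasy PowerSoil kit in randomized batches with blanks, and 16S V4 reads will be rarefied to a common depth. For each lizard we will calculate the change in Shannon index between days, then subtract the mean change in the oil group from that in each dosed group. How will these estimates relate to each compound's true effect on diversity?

The Shannon index reflects the number and evenness of taxa in the material sampled. Fecal pellets and hindgut contents can differ in both, so each lizard's change combines any treatment effect with the change of sample type, time in captivity and the effect of the oil.

The switch in material would bias the estimates only if it contributed differently between groups. Here, all groups provide the same material on the same days, and randomization makes their baselines equal in expectation. If switching material added, say, 0.4 units, it would add that to the oil group too and disappear on subtraction. Storage is likewise shared, while randomized extraction and common read depth guard against technical differences between groups.

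The estimates should therefore be unbiased for each compound's effect on day 15 hindgut Shannon diversity, relative to oil alone, at the dose tested. With ten animals per group, they will scatter around the true effects and may not resolve small ones. We will report each with its confidence interval, reading negative values as reduced diversity.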